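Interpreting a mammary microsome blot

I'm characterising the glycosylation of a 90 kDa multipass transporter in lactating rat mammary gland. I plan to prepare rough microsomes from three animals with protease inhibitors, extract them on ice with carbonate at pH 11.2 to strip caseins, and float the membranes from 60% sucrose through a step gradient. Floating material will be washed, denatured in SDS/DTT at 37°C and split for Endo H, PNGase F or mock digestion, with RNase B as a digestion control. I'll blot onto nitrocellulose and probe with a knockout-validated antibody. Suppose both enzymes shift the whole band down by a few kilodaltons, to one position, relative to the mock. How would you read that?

Start with what the enzymes tell us. PNGase F removes essentially all mammalian N-glycans, whereas Endo H removes high-mannose and most hybrid forms. A shared endpoint suggests that the detected molecules carry only Endo H-sensitive chains, roughly one or two given the shift, although multipass proteins migrate too oddly for a firm count.

Could handling have produced that pattern? Cold carbonate strips caseins and peripheral proteins, but it should leave N-glycans attached and cannot turn complex chains back into high-mannose ones. Denaturing at 37°C limits aggregation. Incomplete digestion is unlikely when the whole band moves and RNase B behaves, while the mock and the matching endpoints argue against proteolysis. The knockout validation supports the band's identity.

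Now let's travel with the transporter. It is inserted into the rough ER and receives high-mannose chains there, whatever its destination. If it moves through the Golgi, those chains may become Endo H-resistant, but by then it has also left the ribosome-studded membranes we chose to collect. Mature copies in the Golgi, secretory vesicles or plasma membrane would largely be discarded, and flotation cannot bring them back. A permanent ER resident and a newly made protein on its way to the surface could therefore give us the same blot. Even the whole band shifting describes only the copies that reached our tube, which may be a small share of those in the gland.

I would read this, with good confidence, as an N-glycosylated transporter whose rough-microsomal pool carries high-mannose or possibly hybrid chains. The risk lies in extending that to ER residence or to the mature protein's glycosylation. Before describing the transporter in the gland as a whole, I would make one addition: run the same digests on total membranes from the same tissue, to see whether fractionation excluded an Endo H-resistant population.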